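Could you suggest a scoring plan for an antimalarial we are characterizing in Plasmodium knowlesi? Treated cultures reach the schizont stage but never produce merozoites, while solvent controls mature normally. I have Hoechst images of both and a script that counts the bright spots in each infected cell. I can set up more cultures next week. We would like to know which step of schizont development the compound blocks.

Most people would run the script and report nuclei per cell. That could hide a failed final nuclear division, because chromosome sets move apart inside an intact envelope, and one undivided nucleus can show several spots.

In next week's cultures, count nuclear bodies on Giemsa thin smears every two hours until after controls mature, noting merozoites separately. At a matching late time, stain an aliquot with Hoechst 33342 for ten minutes at 37°C, and label the script's output "Hoechst foci". Measure schizont DNA content by flow cytometry too.

Score 100 schizonts per stain and condition in three independent experiments. Bin both counts identically, using mature P. knowlesi controls to choose a top bin that generally requires the final division. The stains should roughly agree in segmented controls.

Compare treated with control within each stain. Normal DNA content and plentiful foci with few Giemsa nuclei suggest segregation without final division. Two low counts suggest impaired segregation, or incomplete replication if DNA is also low. Normal values throughout point to segmentation.

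This reasoning has limited support, from P. berghei, and Giemsa can merge crowded nuclei, so image the envelope before naming the blocked step.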